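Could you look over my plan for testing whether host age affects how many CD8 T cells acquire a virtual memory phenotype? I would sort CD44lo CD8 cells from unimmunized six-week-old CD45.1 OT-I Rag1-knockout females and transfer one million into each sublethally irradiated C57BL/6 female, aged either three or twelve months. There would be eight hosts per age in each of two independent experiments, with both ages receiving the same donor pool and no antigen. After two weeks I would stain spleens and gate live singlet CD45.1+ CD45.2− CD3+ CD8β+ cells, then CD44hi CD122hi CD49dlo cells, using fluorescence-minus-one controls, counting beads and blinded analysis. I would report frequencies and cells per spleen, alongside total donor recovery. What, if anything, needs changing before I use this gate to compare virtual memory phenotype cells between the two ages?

A million transferred cells should leave you tens of thousands or more per spleen, even before expansion. If only 5 percent acquired the phenotype and you ran a tenth of the spleen, you would still expect hundreds of events, so counting should matter less than variation between mice.

The older hosts will have more virtual memory cells of their own, and some will survive irradiation. However, requiring CD45.1 while excluding CD45.2 and doublets should keep them out. Sorting CD44lo cells limits carryover of existing memory cells, and the shared pool gives both ages the same starting material. The Rag1 knockout also rules out second receptors that might recognize gut microbes after irradiation. With no ovalbumin present, conventional priming is unlikely, and your CD49d criterion further guards against it.

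Where I do see a weakness is in placing the boundaries. A fluorescence-minus-one control tells you where background ends, but naive CD8 cells already express some CD44, CD122 and CD49d. It therefore cannot tell you where low becomes high. That matters because OT-I cells dividing in an irradiated host tend to raise CD44 and CD122 gradually. A threshold just above background could score many barely changed cells as converted, pushing both ages towards the ceiling. An ordinary unirradiated spleen contains millions of naive CD8 cells and a substantial virtual memory population, which gives you the comparison you need.

As for the counts, one extra division doubles the yield without any additional founder cell changing phenotype. Your frequencies and total donor recovery will help put that in context, but the result will describe how many such cells accumulate in irradiated hosts of each age.

I am fairly confident the design and markers will serve that comparison, so keep them. Just stain an unirradiated reference spleen alongside each experiment, use its naive and memory populations to place the high and low boundaries, and apply those same boundaries to both ages.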